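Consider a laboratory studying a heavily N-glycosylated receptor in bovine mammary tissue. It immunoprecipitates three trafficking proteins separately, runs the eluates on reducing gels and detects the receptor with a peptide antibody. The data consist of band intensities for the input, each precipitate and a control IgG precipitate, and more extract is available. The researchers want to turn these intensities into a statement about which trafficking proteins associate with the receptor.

A band counts only molecules that the antibody recognizes. In the linear range, the background-corrected signal from antibody a with partner p is approximately

S(a,p) = k(a) × N(p) × f(a,p).

Here k is detection sensitivity, N is the amount of receptor loaded, and f is the recognizable fraction. Comparing lanes with one antibody assumes that f is constant. If partners bind differently modified pools, however, a blank can mean that either N or f is near zero. The input has its own f and cannot distinguish these cases.

A separate epitope offers another chance to see the same molecules. For equal portions probed with antibodies a and b, N cancels:

S(a,p)/S(b,p) = [k(a)/k(b)] × [f(a,p)/f(b,p)].

A ratio that changes between partners therefore suggests unequal recognition. The procedure follows from this.

1. Above all, select main and confirming antibodies against distant epitopes away from likely glycosylation sites. Retain the original as a supplement.
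2. Distribute every reduced eluate over one blot per antibody, with input and IgG lanes. Choose gels and membranes that retain all receptor chains, and secondaries that avoid overlapping IgG bands.
3. Image full lanes without saturation, recording possible fragments separately.
4. Declare association when the main and confirming signals consistently exceed IgG. Declare none detectable only when all probes are negative and bait recovery is good.
5. Compute the original-to-main ratio for each partner, then reload to equal main signals to exclude a detection threshold effect.
6. Test the role of sugars on some washed beads. Heat for 10 minutes at 100°C in pH 7.7 phosphate buffer with 0.5% SDS and 1% β-mercaptoethanol. After cooling, bring octylthioglucoside to 0.65%, incubate for 18 hours at 37°C with and without PNGase F, and blot with the original and main antibodies.

The algebra shows that the error is possible, but experimental support is sparse. Faster migration after digestion establishes only glycosylation, whereas a restored signal would suggest that sugars lowered f.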